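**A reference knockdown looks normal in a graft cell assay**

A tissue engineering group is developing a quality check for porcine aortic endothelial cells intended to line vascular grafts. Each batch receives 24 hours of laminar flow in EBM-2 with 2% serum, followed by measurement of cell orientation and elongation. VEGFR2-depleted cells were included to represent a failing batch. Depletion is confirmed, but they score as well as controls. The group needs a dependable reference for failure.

**First action:** Run control and depleted cells side by side in M199 and EBM-2, holding animal, shear and 2% serum constant. Make the medium change four hours before starting the pump.

**Reason:** Stronger silencing will not help if the cells can align without the receptor. HUVECs do exactly that in EBM-2 with 2% serum, even while shear phosphorylates VEGFR2. In M199, they need it for normal alignment and elongation regardless of growth supplements. The evidence is limited even for HUVECs, and the pattern is not established in pig aortic cells, so treat it as a possibility to test.

**Checks:** Choose a shear level at which your controls align. Try Tie-2 knockdown as another reference, since HUVECs require it in both media. For each channel, fit ellipses to over 500 VE-cadherin outlines from at least five fields. Summarize long axis divided by short axis, keep parallel and perpendicular fractions separate, and test for a medium-by-knockdown interaction.

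**Decision:** Adopt a knockdown and medium pairing that reliably separates from controls, and specify both in the procedure.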